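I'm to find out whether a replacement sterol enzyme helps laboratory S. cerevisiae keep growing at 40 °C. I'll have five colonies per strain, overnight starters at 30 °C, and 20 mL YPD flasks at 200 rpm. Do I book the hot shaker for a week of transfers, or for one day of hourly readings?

The one-day version measures cells fresh from somewhere else, and matching the flasks won't cancel what that earlier life did to them. I'm reminded of marrow from knockout mice, which can make extra bone-resorbing cells in culture even when deleting the genes in the dish does nothing detectable. Possibly the animal primes it.

My starters could mislead in the other direction. Yeast strains can look alike for their first two hot days despite a real difference, perhaps while their 30 °C enzymes and lipids last. I'd be writing off a working replacement.

So I'll book the week. Every 24 hours I'll read each lineage and dilute it to OD600 0.1 in fresh YPD at 40 °C. I'll do seven passages regardless of early ties, extend if densities haven't settled, and compare lineage averages over the final three.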